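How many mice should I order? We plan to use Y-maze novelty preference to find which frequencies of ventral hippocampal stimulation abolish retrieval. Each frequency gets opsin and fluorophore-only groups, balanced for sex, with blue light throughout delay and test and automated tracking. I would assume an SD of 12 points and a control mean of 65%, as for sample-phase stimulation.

Your calculation treats the sham as costless. A sham that mimics the treatment shrinks the available effect. In proton channel recordings, chelators added to remove zinc themselves favour opening, and a real activator then adds nothing, probably because both promote the same state. Your flashes could similarly leave the opsin little to remove, making every frequency look ineffective.

Don't carry 65% across phases. Opsin-free mice that tolerate sample-phase light can drop to chance with delay-and-test light, probably from distraction. Budget for 50–55%. You need about 16 × SD²/(control mean − 50)² mice per group: 11 at 65%, but 93 at 55%, and no number suffices at 50%. Pilot opsin-free mice on each intended schedule, alongside unlit ones, and order from those means.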